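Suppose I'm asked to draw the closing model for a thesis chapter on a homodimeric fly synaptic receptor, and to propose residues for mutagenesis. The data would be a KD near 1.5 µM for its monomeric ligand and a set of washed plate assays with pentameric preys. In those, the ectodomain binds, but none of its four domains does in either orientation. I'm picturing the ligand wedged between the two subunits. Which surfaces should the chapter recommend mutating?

Before picking residues I need to know the domain, and these plates don't tell me. My wedge rests entirely on negatives. A lone domain from a homodimer can be negative both ways in this assay and nevertheless have about the intact affinity when anchored for surface plasmon resonance.

So the chapter needs that measurement. I'd capture the four biotinylated domains and the ectodomain separately on streptavidin, each at its mass ratio to the tag times a tag-only reference of 150 response units. Then I'd inject ligand, fresh from gel filtration, at 0.15 to 15 µM. Reference-subtracted plateaus fitted to response = saturation response × [ligand] / (KD + [ligand]) would let me compare affinities.

If a domain saturates and roughly matches the ectodomain, the mutations belong there, although that would leave open whether dimerisation is required. If only the ectodomain binds, I'd work through higher loading and folding checks, followed by pairs or forced dimers.

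If I can't get instrument time before submission, I'll drop the wedge, write "binding not detected in the plate assay", and keep all four domains as candidates for mutagenesis.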